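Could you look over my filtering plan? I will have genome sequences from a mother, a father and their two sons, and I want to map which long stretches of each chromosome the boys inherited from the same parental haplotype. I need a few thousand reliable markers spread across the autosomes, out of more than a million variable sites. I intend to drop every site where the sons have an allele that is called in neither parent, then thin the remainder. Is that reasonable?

Yes. That exclusion does harm in a search for a compound-heterozygous disease gene, where one uncalled parental allele eliminates the answer even though both children's genotypes are right. For that job, you would select on the children's shared rare variants and work out origin later.

You, however, need only a few thousand interchangeable markers. Each long segment will carry many, so losing a few real sites leaves the map unchanged. Drop the inconsistent sites as planned, choose well-spaced, high-quality informative markers from the rest, and trace the haplotypes.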